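Optical coherence tomography is meant to reveal structures inside the eye, including gaps in the optic nerve's supporting plate. Conventional instruments detect just one polarization of light. Because collagen alters polarization, intact tissue can look missing in slice after slice.

Selection from a mutant gene library is meant to reveal useful mutations. Yet a neutral change can appear in all the winners because it was already common beforehand, possibly after an amplification bottleneck. As with the slices, many observations rest on a single fallible step.

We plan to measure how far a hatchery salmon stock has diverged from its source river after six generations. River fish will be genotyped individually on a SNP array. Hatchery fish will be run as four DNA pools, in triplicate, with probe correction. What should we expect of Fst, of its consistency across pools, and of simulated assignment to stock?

All four hatchery estimates come by the same route. Repetition reveals the errors that differ between measurements, while leaving their common error invisible.

| Part | Eye | Library | Salmon |
|---|---|---|---|
| Agreeing results | Slices | Winners | Pools |
| Shared dependence | Detector | Ancestry | Pooled readout |
| Independent check | Both polarizations | Unselected clones | Individual genotypes |

The table cannot supply the direction of error. That is a fact about array pools, which can raise Fst even after correction, possibly by overlooking rare alleles. Expect good agreement on a value that may overstate hatchery divergence. With such closely related stocks, even a small absolute excess could be a large share of the estimate.

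Measure your own excess by also typing some hatchery fish singly, preferably not the calibration fish, and computing Fst against the river both ways. Before simulating assignment, move hatchery zeros and ones inward by 0.025. Replace each hatchery frequency f with the first Beta(200f, 200(1 − f)) draw lying nearer the river's value, leaving river frequencies alone. Panel Fst should fall by at least the excess. Use these shifted values only for conservative simulation, and don't report them as unbiased estimates.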